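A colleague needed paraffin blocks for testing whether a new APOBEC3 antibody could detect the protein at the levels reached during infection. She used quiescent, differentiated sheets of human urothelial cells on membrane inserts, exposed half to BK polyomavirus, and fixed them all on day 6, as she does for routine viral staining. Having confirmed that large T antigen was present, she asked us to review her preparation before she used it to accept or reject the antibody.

These blocks could lead her to reject a good antibody, because they may contain almost no induced APOBEC3. Differentiated urothelium makes viral proteins well before it shows this response. Even after two weeks, abundant large T antigen and VP1 can coexist with nearly blank APOBEC3 staining. The signal accompanies lytic change and the expulsion of infected cells.

She should prepare fresh infected and mock sheets and fix them at around three weeks, adding a day 14 pair if inserts are spare. Plenty of infected cells should remain. Before testing the antibody, she should cut several levels and find nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact sheet. She should then co-label with a viral marker and assess infected, adjacent and distant cells separately against mock. Most staining is expected in adjacent cells without viral antigen, so she must not dismiss it as background.

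Day 21 is only a starting point, since cultures from different donors can differ by weeks. Rejection is justified only if an established antibody stains late foci that the new one misses.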